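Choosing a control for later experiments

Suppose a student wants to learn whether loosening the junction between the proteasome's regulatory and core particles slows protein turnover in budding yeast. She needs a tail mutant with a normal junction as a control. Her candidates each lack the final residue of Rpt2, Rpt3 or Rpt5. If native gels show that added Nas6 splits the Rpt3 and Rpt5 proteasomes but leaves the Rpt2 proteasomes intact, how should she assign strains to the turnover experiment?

She cannot yet label the Rpt2 strain as having a normal junction. Losing one residue can leave the role of this tail undetected, although losing its entire HbYX motif allows Nas6 to separate the particles. The shortened tail may still hold on through its tyrosine, or it may have a defect too slight for the assay. In the second case, her control would share the very property she is testing.

To assign the strains, delete the last three residues of Rpt2. Treat extracts of this mutant, the one-residue mutant, wild type and the sensitive Rpt5 mutant with 0, 1 and 10 μM Nas6 in the presence of 1 mM ATP. Immunoblot 4% native gels and compare each sample with its untreated partner, expecting less dissociation for Rpt2 than for Rpt5.

If both Rpt2 alleles respond, both belong among the weakened strains. If only the full deletion responds, it should represent loss of the Rpt2 contact. In either event, she should use wild type as her reference for a normal junction.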